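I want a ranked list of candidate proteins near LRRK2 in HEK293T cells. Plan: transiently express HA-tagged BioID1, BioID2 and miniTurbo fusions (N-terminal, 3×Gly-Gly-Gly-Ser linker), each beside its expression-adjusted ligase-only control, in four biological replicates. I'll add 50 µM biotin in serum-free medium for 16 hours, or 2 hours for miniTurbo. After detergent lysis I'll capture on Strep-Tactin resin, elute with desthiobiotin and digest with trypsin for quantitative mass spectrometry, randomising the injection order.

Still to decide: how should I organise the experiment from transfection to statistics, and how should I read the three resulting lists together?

If my list proved wrong despite clean controls, what would I have missed? Ligase-only controls cannot reveal a misfolded LRRK2 fusion. However, LRRK2 generally tolerates N-terminal tags, and the flexible linker sits far from the kinase domain in sequence, so wholesale disruption seems unlikely. An inhibitor-sensitive phospho-Rab10 blot would confirm activity.

I could also lose proteins on the resin, because desthiobiotin competes poorly with biotin. Strep-Tactin binds biotin less tightly than streptavidin does, so I expect useful but incomplete recovery, with heavily labelled proteins most at risk. I would blot boiled, post-elution resin once, switching to biotin elution or on-bead digestion if much remains.

I would then proceed with four independent transfection blocks, each containing all six constructs, staggering biotin addition for a common harvest. I would wash away free biotin, capture equal protein inputs and randomise injections. Each fusion gets compared with its own control, using normalised log intensities, a moderated test with a block term and false discovery correction, with bait-only detections flagged separately. I would rank proteins enriched with two or three ligases highest, then by effect size. Partial overlap is expected from differing ligases and labelling times, so single-list hits remain candidates for proximity, though none establishes binding.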